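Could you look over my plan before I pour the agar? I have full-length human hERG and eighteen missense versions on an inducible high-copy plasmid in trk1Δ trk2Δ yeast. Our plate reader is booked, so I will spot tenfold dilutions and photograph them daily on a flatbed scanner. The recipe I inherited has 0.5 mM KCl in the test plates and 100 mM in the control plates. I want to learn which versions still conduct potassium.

Change the test plates first. hERG improves uptake only modestly, so at 0.5 mM expect even working channels to look dead. Spot washed wild-type hERG and empty-vector cells on inducing plates with 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. Use your actual agar, which can contribute potassium, and incubate at room temperature. Test the variants just below the concentration where empty vector starts growing, probably at 5–10 mM. Results differ between laboratories, so confirm that wild type clearly outgrows empty vector there before pouring the full batch.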